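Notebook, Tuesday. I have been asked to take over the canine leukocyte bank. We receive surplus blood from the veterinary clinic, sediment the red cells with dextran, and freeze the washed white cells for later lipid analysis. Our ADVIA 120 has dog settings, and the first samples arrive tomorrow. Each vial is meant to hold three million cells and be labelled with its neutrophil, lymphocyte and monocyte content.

I could copy everything from one run of the washed cells, but how does the machine recognise a neutrophil? It looks for myeloperoxidase, which human neutrophils release even during mild isolation. Those that stain faintly get counted as monocytes. Selecting dog settings will not put the enzyme back. The evidence is slim, and I don't know the size of the effect in dogs, so I need labels that do not depend on that stain.

I'll run each dog's untouched blood first, then isolate with steady timing and few spins. The baso channel reads nuclei, so I can still use its total. Three million divided by that concentration gives my volume per vial.

For composition, I'll count a stained cytospin, or use flow with canine lineage antibodies if monocytes must be precise. Each fraction times three million goes on the label, along with the method. Even an unflagged suspension differential stays off it.

To see whether dogs show the shift, I'll look for neutrophils sliding left on the peroxidase plot while the baso pattern holds still.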